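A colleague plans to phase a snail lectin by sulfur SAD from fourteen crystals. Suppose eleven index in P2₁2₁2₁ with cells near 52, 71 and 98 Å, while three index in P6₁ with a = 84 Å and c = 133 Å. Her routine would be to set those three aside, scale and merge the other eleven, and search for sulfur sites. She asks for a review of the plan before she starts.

She is right to set the three aside.

Rejecting crystals is premature when the only evidence against them is a lack of anomalous signal. In Ric-8A with little radiation damage, individually weak sets belong in the merge, and phenix.scale_and_merge brings out sulfur sites that a largely default AIMLESS run loses. Cell differences of about 1.5% are tolerable there too.

Her three crystals, however, have another space group and an unrelated cell. The molecules pack differently, so a reflection with given indices is a different quantity in the two forms. No scaling program can make those intensities equivalent, however good each crystal is.

She can proceed as follows.

1. Put the three hexagonal data sets in their own folder. They may be useful later for solving that form by molecular replacement.
2. Index the eleven orthorhombic sets with the same axis order, so that equivalent observations are combined.
3. Scale and merge those eleven by her usual route, keeping Friedel mates separate and saving the unmerged files.
4. Inspect completeness and the half-set anomalous correlation by resolution shell, and use SHELXC to see where d″/σ declines to about 1.3–1.4.
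5. Run SHELXD to that limit for up to 10,000 trials, estimating the number of sites from the sequence and the likely contents of the asymmetric unit.
6. Plot CCall against CCweak and look for a group of trials standing clear of the rest.
7. Take the best solution into density modification in both hands, and build into the one that gives an interpretable protein map.

The plan is approved as written, and she should go ahead with the eleven orthorhombic crystals.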